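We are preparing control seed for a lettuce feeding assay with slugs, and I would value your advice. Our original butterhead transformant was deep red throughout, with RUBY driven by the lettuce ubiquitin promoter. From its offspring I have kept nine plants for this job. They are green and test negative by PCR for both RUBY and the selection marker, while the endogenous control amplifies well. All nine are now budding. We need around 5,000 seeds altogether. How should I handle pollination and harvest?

Let all nine self, and budget for an ordinary harvest of roughly a thousand seeds per healthy plant.

Special handling is needed when the flowering plant itself is uniformly deep red from RUBY under the lettuce ubiquitin promoter. Such a plant can look vigorous yet give only about 0–50 selfed seeds, apparently through male sterility, and should receive wild-type pollen from its first flower. That description fits your original transformant. The offspring you kept are green and PCR-negative, so they did not inherit the cassette, and there is no reason to arrange donors or hand crosses.

Cover each flower stalk with a breathable bag before it blooms to exclude stray pollen. Water as usual and avoid excessive heat. Begin collecting about two weeks after the first flowers, as the heads dry and show white fluff, and return every few days. Clean and dry the seed, label it by parent, and check germination on a small sample. Nine plants should supply your 5,000 seeds with room to spare.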